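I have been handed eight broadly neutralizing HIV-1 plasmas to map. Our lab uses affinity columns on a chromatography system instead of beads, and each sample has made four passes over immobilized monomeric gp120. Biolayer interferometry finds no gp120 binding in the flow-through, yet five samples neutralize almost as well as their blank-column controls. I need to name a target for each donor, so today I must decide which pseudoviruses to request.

Neutralization that passes through a gp120 column can still depend on the N332 glycan supersite. Perhaps half of N332-dependent broad plasmas deplete poorly, possibly because the antibodies prefer trimers or the recombinant protein carries different glycans. My flat sensor traces only tell me that binders to this preparation are gone. If I requested just apex, interface and gp41 reagents, I could misassign several donors.

So all eight get tested on N332-supersite knockouts. I need both single and double knockouts, since a neighboring glycan can stand in for the missing one. For each pair I will divide parental ID50 by mutant ID50, looking for losses in at least four backgrounds, ideally from different subtypes. Apex mutants at 160, 166, 169 and 171 can run alongside.

I will base each call on the median loss and the fraction of viruses affected, letting consistent knockout effects overrule the column. Unclear samples stay mixed or undefined. Labs disagree on how often depletion misses this site, so I should tabulate both results for every donor and see what holds here.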